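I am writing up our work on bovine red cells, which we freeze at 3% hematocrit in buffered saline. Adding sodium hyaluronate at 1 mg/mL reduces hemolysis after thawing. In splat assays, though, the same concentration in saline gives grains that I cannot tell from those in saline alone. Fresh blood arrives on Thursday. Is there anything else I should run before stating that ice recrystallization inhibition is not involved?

Yes, use that blood to measure the ice with red cells in it. Hyaluronate can appear inactive in saline yet inhibit recrystallization in a cell suspension.

1. Wash the cells and prepare saline, hyaluronate, cells, and hyaluronate plus cells, keeping the polymer at 1 mg/mL. Make matched cell pairs at your own 3% hematocrit and at densities around it, including 8%.
2. Drop 6 μL from about 1.5 m onto a −78 °C slide, and hold it at −8 °C for 20 minutes.
3. Under polarized light, average the ten largest grains per field to get G, using at least three independent preparations.
4. At each density, look for G(hyaluronate + cells)/G(cells) clearly below both one and G(hyaluronate)/G(saline). Test the interaction by two-way analysis of variance on log G.
5. Confirm with sucrose sandwiches of all four groups.

Give the 3% result the most weight, since the sparse evidence for this effect comes from denser suspensions. Inhibition there may contribute to protection, while its absence would support your statement.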